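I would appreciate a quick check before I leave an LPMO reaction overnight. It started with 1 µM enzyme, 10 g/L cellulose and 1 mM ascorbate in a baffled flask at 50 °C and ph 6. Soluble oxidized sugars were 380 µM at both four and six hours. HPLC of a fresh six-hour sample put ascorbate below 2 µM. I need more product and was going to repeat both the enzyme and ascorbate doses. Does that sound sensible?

Yes, add both. Enzyme alone is worth trying when an LPMO may have failed with reductant left over, since extra ascorbate can then depress the yield. Your HPLC reading shows that the ascorbate is essentially gone, so it needs replacing.

Reserve a small unfed portion, then add 1 mM freshly prepared ascorbate and 1 µM copper-loaded enzyme to the rest. Shake for about 20 hours, filter, digest with endoglucanase and quantify the oxidized dimers and trimers. Correct for dilution and subtract the unfed value to find your gain.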